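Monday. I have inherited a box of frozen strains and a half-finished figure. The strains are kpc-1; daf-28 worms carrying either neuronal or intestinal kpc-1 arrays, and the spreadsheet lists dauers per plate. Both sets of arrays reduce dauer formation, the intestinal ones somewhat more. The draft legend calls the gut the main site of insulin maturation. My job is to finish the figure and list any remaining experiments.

I can't get that legend from these counts. KPC-1 moves through the secretory pathway, so enzyme made in the gut could conceivably reach precursors released by neurons. The gut arrays might also simply express more.

What I need most is to delete native kpc-1 in gut and in neurons separately, in daf-28 animals, and see which deletion raises dauer frequency. I will pair that with single-copy rescue.

Meanwhile, I will map enzyme and insulins separately and add a line expressing KPC-1 in a tissue that normally has none. Rescue there would suggest action at a distance. Siblings that lost the array will be my negative controls. I will plot (double mutant − transgenic)/(double mutant − daf-28 alone), using dauer frequencies, with expression levels alongside.

I shouldn't assume distant action either. It rests on little evidence, results vary between labs, and other convertase phenotypes respond to certain neurons but not gut. Until I have checked ours, the legend will say only that expression in either tissue reduces dauer formation.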